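This entry is for anterograde circuit tracing in which a membrane ligand, such as CD19, activates a synthetic Notch receptor and reporter in contacting neurons. Fusing the ligand to a presynaptic protein and trusting its overlap with an active-zone marker can overestimate connectivity. In the adult Drosophila antennal lobe, untargeted ligand strongly labels projection neurons outside the donor glomeruli. Overexpressed neurexin, syntaxin, Dpr10 and DIP-gamma fusions can also label such non-partners, even though the neurexin fusion lies at or beside active zones. Synaptobrevin and syndecan fusions label uniglomerular projection neurons only in donor glomeruli, but can miss a glomerulus entirely.

The false labeling probably comes from ligand outside synapses, although the failing fusions may simply display more active ligand. Staining is the right way to see where a ligand goes, but it cannot establish specificity. Neurexin, synaptobrevin and syndecan fusions all reach active zones, although the neurexin fusion is also strong on axon shafts.

Results differ between labs, so check specificity in your own system. Express your ligand and, separately, a synaptobrevin or syndecan fusion in the olfactory receptor neurons of one glomerulus, such as VC1 (driver R28H10, with one or two uniglomerular partners expected), and express the synthetic receptor broadly in projection neurons. Count labeled uniglomerular neurons with dendrites inside and outside that glomerulus in 10–20 lobes per ligand, alongside driverless controls. If mismatches exceed background, first try switching domains or lowering the dose, and then retest.

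In the antennal lobe, use synaptobrevin or syndecan fusions with a receptor carrying neuroligin's intracellular domain. When known partners are missing, stain for the receptor, add a second ligand copy and recheck specificity. With synaptobrevin, a second copy takes a multiglomerular partner from undetected to visible in most lobes. Run both ligands in your fly circuit and report how often each partner appears. In circadian neurons, synaptobrevin gives more consistent labeling, while syndecan reveals fewer targets and labels the donor population itself.

This selectivity holds for a few fly glomeruli with one receptor design, and the check cannot detect nonsynaptic labeling within the correct glomerulus. For other circuits, species, ligand-receptor pairs or expression levels, include known non-partners anyway, and check before discarding an established neurexin construct. Treat new partners as candidates until electron microscopy or paired recordings confirm them.

By default, start with synaptobrevin and syndecan, and keep whichever labels known partners without labeling non-partners above background.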